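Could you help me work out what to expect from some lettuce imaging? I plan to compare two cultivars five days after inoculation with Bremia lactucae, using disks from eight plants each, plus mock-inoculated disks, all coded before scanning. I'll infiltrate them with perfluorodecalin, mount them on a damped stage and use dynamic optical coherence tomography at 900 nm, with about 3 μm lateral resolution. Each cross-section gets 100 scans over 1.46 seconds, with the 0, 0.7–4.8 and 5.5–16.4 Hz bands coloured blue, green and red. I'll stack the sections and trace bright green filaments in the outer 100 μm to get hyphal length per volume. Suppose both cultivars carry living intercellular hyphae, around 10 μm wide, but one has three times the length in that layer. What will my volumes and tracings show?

I'll start with what makes a pixel green. Organelles moving inside a living hypha change its speckle, plausibly at a few hertz, and 1.46 seconds gives about 0.7 Hz frequency resolution, so the middle band is sampled adequately. Lettuce mesophyll cells are mostly vacuole, with static walls and only a thin rim of cytoplasm. A cytoplasm-filled tube 10 μm wide, about three resolution elements across, should stand out. Perfluorodecalin reduces scattering from air spaces, making the outer 100 μm accessible, and the damped stage limits bulk motion.

My main worry is that green reports movement, whatever is moving. Could I be tracing plant cytoplasm, veins or artefacts? Host streaming should give rims and patches, veins form a recognisable network, and fluctuation tails run straight down beneath active objects. None closely resembles a branching tube winding between cells through successive sections. To size this, false length equal to the true length in the less colonised cultivar would shrink threefold to twofold, whereas a tenth as much would give about 2.8-fold. With continuous tracing in three dimensions, I expect something nearer the latter. Your mocks will measure that background, and although they won't capture infection-induced host activity, that should mostly look cell-shaped.

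I also wonder whether crowding would hide length in the more colonised cultivar. That would require many hyphae to run within a few micrometres of each other. Since they thread around much larger plant cells, I expect only occasional merging, provided your sections are spaced more finely than a hyphal width.

So I expect your volumes to show bright green, branching intercellular filaments against mostly blue tissue, with scattered host activity and few convincing filaments in the mocks. The tracings should give roughly three times the hyphal length per volume in the more colonised cultivar, perhaps slightly less through background and missed branches.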